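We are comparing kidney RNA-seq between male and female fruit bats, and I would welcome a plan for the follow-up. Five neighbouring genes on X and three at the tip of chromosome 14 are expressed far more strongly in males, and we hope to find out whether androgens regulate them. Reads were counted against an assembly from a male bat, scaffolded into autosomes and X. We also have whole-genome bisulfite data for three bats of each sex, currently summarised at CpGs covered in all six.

Before pursuing hormones, establish whether females possess these genes. An assembly without a named Y can still hold large Y blocks within X or an autosome, and RNA counts cannot distinguish an absent gene from a silent one.

Your bisulfite reads can answer this, but return to the alignments. The shared-CpG table has already discarded any sites that females lack.

Express each bat's coverage relative to its autosomal level, counting uncovered sites as zero. Plot it along every chromosome, using bins wide enough to give a steady autosomal baseline. Females should have twice the male value on X-specific sequence and the same value on autosomal or pseudoautosomal sequence. Flag stretches where they fall below roughly three tenths of it, and check that all three males have coverage there.

Follow up with genomic PCR, expecting a band in males alone. Test borderline stretches too, because stray X or repeat reads can make true Y fail the screen.

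Remove confirmed blocks from your X and autosomal comparisons of both expression and methylation. Report them as Y-linked, with their position on the Y unknown.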